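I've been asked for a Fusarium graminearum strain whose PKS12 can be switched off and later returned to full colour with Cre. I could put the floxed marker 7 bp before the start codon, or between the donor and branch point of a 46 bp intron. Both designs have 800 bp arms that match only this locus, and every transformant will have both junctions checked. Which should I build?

Mistargeting needn't decide it, since the junction checks will catch that in either design.

What matters is that my reversal is incomplete: something stays in the gene. When a leftover is nearly as large as the element holding it, keeping the essential signals may not keep the function. My intron would carry 34 bp of loxP, perhaps folded into a hairpin that slows splicing, though the mechanism is unproven. I could end up with perfect excision and a pale strain.

The full cassette shuts off pigment from either position, but the upstream scar can leave colour nearly normal, so I'll build that one. The arms will meet without deleting anything, and I'll trim cloning remnants and orient loxP so that it adds no ATG. Because other labs report mixed outcomes, I'll plate several genotyped excisants alongside wild type and the disrupted parent, using equal inocula, and check when colour appears and how deep it gets.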